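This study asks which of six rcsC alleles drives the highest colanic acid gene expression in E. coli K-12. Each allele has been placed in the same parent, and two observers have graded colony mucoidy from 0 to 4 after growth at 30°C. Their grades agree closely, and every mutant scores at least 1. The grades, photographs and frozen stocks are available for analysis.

Rank the alleles by wza RT-qPCR, and use the grades only to describe colonies. Mucoidy can chiefly track shedding, so a grade 1 strain with anchored polymer may express far more than a grade 4 strain.

We will sample exponential and stationary broth cultures matched to the plates, normalizing to 16S rRNA and then the parent. Because anchored capsule can keep cells from sedimenting, a trial spin (3,300 × g, 10 minutes) will precede harvest. Any cloudy supernatant will prompt whole-culture extraction. Until transcripts are measured, the ranking will be reported as undetermined.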